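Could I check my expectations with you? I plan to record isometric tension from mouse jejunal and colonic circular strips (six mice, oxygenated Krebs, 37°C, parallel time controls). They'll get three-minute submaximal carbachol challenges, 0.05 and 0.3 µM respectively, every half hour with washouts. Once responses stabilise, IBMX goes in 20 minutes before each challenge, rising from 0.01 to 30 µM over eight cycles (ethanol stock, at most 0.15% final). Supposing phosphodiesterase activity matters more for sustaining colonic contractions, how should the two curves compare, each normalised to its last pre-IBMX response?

The solvent deserves a look because it rises alongside the drug. Ethanol at 0.15% is roughly 25 mM, which may modestly depress smooth muscle contraction. To create or reverse a regional difference, however, it would have to affect one tissue substantially more than the other across the middle of the curves. With a single stock, 3 µM IBMX brings only about 2.5 mM ethanol, making that unlikely. Matching ethanol in the time controls will capture any solvent effect along with drift over the four hours.

Timing and range are also reasonable. IBMX crosses membranes readily and should penetrate a strip a few hundred micrometres thick within several minutes, comfortably inside the 20 allowed. It inhibits most phosphodiesterases at roughly micromolar to tens of micromolar concentrations, so the lowest doses should do little. Submaximal carbachol leaves the contraction sensitive to accumulating cyclic nucleotides.

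Both curves should therefore start near 100% and fall as IBMX rises, with the colonic curve falling earlier and lying below the jejunal curve over the effective range. The colon should reach 50% inhibition at a lower concentration, although the curves may converge at 30 µM if both responses are nearly abolished.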